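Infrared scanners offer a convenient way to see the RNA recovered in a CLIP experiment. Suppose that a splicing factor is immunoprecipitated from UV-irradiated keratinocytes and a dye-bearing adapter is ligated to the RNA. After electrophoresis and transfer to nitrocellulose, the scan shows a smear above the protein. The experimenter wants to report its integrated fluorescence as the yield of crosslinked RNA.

That figure could overstate the yield, because some nitrocellulose products also hold non-crosslinked RNA. Scan an equal, unirradiated preparation alongside, avoiding saturation. Subtract local background from matching regions, then divide unirradiated by irradiated fluorescence to estimate the UV-independent share. Limited evidence from biotin labelling suggests roughly a tenth, occasionally a fifth or more. Measure it again whenever the product changes, since a membrane carrying less RNA of its own may hold more of yours. Such background generally alters input-normalized eCLIP enrichment little, although protocols without an input may be less forgiving.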